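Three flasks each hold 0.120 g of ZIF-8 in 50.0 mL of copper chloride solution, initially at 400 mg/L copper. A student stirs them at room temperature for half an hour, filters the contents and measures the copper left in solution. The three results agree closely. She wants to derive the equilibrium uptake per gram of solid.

Conservation of copper gives uptake as q = (C₀ − Cₜ)V/m, the concentration drop times volume over initial mass. This equals copper captured minus copper released, per gram. If ZIF-8 transforms and release outpaces capture, q falls, even with surplus solid. Her reproducible reading is therefore no lower bound, and equilibrium may lie 20–25% beneath it.

Equilibrium requires constant q, so she should sample frequently for two hours, then at 6 and 24 hours, and use successive late values that agree. Findings vary between laboratories, so check your own curve for release.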